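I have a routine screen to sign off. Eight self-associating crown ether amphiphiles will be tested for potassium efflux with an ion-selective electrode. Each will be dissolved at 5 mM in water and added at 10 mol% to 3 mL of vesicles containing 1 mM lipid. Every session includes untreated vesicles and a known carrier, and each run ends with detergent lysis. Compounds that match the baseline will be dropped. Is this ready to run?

Most people would ask about leaky vesicles or a sluggish electrode, but the untreated sample and known carrier would expose those. What bothers me is that a final verdict rests on one preparation of substances that stick to themselves. Such substances may be organised differently in different solvents, and needn't lose those differences the instant they are diluted. A positive control made of some other molecule can't test that.

Here the only preparation is a water stock, and the price of a false negative is a lost carrier. Self-associating urea-carboxylate salts can move chloride when delivered in DMSO and still look inactive by electrode when delivered in plain water. I can't assume that crown ethers follow them. Experience is uneven across laboratories, and even some of those salts have comparable potency from DMSO and 95:5 water/ethanol in a pH-gradient assay. With the reason unknown, I need a comparison in our own system.

So I'll amend the plan before signing. The main screen will use 5 mM stocks in neat DMSO, with 60 µL going straight into the stirred vesicles and no intermediate dilution in buffer. Weak compounds will get larger volumes, stopping where matched DMSO blanks begin to leak. We'll repeat three representatives from plain water and 95:5 water/ethanol, holding dose and vesicle batch constant. A gap that survives blank subtraction would show that delivery matters for these compounds. The results sheet will list stock solvent and concentration, and nothing that fails from water will be dropped until it has been tried from DMSO.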